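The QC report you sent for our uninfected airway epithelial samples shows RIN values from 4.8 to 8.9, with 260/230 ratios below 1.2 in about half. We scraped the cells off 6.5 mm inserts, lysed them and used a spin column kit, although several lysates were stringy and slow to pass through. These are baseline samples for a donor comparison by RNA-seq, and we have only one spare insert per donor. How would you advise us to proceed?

I would keep the spare inserts for now and try to rescue the existing RNA. The likeliest problem is that mucus and genomic DNA made the lysates viscous, causing uneven lysis and poor column washing. Degradation during scraping probably contributed to the low RINs, while the low 260/230 ratios usually reflect guanidine carryover. Check whether the stringy lysates gave the worst results, which would support clogging, or whether RIN fell with harvest order, which would suggest handling delays.

First, quantify by fluorometry, since absorbance ratios are unreliable below about 20 ng/µL. A low 260/230 alone often does not affect library preparation, but I would DNase treat all samples and put them through a cleanup column, with an extra ethanol buffer wash and a dry spin. Elute in about 15 µL, allow for some loss, and rerun the traces with DV200. Cleanup will not repair degradation.

If DV200 is above about 50% and you have enough RNA for the kit, typically 10 to 100 ng, use ribosomal depletion for every sample in one batch. Poly(A) selection across this RIN range would introduce bias that could look like donor differences. Samples at 30 to 50% may work with more input, but I would replace those too if possible.

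Before using any spares, practice on a nonessential insert. Wash the apical surface with warm PBS for 10 minutes to remove mucus, then add 350 µL of lysis buffer with 1% beta-mercaptoethanol directly to the membrane in two portions, without scraping. Homogenize through a shredder column and freeze half at −80°C as insurance. If it still clogs, use TRIzol followed by column cleanup.

If several donors need replacing, harvest all the spares together so that extraction method is not confounded with donor. With one sample per donor, you cannot reliably separate RNA quality from donor effects afterward, so check whether the main expression differences track RIN.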